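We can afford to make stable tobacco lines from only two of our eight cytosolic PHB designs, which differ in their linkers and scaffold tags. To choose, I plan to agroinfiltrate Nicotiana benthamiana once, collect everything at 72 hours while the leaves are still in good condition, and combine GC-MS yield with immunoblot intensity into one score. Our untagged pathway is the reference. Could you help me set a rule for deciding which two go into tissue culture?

Your decision rule needs measurable yields, and a 72-hour harvest may not supply any. Cytosolic PHB accumulates so slowly that even good designs can read as blank during peak expression. Your score would then select on band intensity and noise. Use two infiltrations and a day 13 harvest instead.

1. Grow plants to four or five weeks, allowing about ten biological replicates per design, including the reference and a pathway-free control.
2. On day 0, bring pathway and P19 strains to OD600 0.5, combine them equally, infiltrate mature leaves and mark the areas.
3. On day 5, infiltrate all those areas again with matching mixtures from fresh cultures.
4. On day 13, document leaf condition, then weigh and freeze about 100 mg per sample.
5. Grind the tissue and wash it once with methanol and twice with ethanol, for one hour each at 55°C.
6. Add 0.5 mL chloroform, 1.7 mL ethanol, 0.2 mL hydrochloric acid and methyl 3-hydroxyvalerate as internal standard. Heat for four hours at 100°C in suitable sealed tubes in a fume hood.
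7. Cool, add 4 mL of 0.9 M sodium chloride and silylate some of the lower phase. Calibrate the ratio of m/z 189 to m/z 203 against pure PHB, and divide the amount by tissue mass.
8. Proceed only if the reference exceeds the controls and the quantification limit. Choose the two highest mean yields, taking replicate scatter and leaf damage into account.

Leave the immunoblot out of the score, because productive enzymes may be undetectable by harvest. A winning tag may stabilize the enzymes rather than improve catalysis, and you will still need to confirm performance in the stable lines.

Little is known about the days between 5 and 13, or about the second infiltration's own contribution. Pilot any shortcut before basing this choice on it.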